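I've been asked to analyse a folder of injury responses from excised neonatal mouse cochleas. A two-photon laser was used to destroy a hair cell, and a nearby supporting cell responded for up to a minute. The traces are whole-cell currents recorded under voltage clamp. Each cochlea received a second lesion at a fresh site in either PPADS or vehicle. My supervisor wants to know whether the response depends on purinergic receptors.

Would I need indicator-negative tissue here? That matters when two-photon brightening is taken as calcium, because damaged cochlear epithelium can brighten without a sensor, with similar timing and PPADS sensitivity. These responses came through an electrode, though, and a change in tissue optics cannot masquerade as membrane current.

I'll do the standard analysis. I'll check recording stability, subtract the holding current, measure peak and charge, and compare second-to-first response ratios between treatments. A larger fall with PPADS than with vehicle will support a purinergic contribution.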